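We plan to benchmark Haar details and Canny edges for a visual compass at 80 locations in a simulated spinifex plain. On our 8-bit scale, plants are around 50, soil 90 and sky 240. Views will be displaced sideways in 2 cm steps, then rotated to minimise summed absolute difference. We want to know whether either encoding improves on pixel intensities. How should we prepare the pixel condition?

Consider which mismatches cost most. A sum of differences is steered by its biggest terms, so a method that incidentally removes a misleading source of big terms gets a head start unrelated to its features.

For you, plant against soil costs 40, while plant against sky costs 190. Unaltered pixels will probably align mainly the silhouettes of the closest clumps, which displacement moves furthest. Both of your encodings already reduce plain sky to nothing, so their benefit would be overstated. The ranking can even reverse: at 1°/px, removing the sky can raise pixels from around the bottom to a tie with edges, above wavelets.

Export the renderer's sky mask, inspect it, and write zero into those pixels in stored and displaced views alike. Keep the other intensities. Plant against sky then costs only 50. Make this your main baseline, with raw greyscale reported beside it. Test at 0.5, 1, 2 and 4°/px, expecting any wavelet lead at the finest scale, and call an encoding an improvement only if it goes further than this baseline before eight of your 80 locations err by more than 22.5°.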